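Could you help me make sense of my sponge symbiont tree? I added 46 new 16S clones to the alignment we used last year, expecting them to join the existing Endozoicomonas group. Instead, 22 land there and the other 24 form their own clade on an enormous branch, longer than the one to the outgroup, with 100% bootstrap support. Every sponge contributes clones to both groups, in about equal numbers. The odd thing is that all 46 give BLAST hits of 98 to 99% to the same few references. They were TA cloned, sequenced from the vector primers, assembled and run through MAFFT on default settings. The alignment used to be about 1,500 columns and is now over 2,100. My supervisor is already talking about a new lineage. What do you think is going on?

Those 24 are almost certainly reverse complemented. TA inserts ligate in either direction, giving your roughly even split. BLAST searches both strands, but default MAFFT doesn't, so the backward sequences align with each other, adding columns and creating a huge, well supported branch.

To confirm, BLAST a few from each group and look for Plus/Minus in the odd clade and Plus/Plus in the other.

Trim any vector and primers, then add the clones to last year's clean alignment using --add with --adjustdirection. Flipped sequences get an _R_ prefix, so check that those are your 24. The alignment should return to about 1,500 columns, and the rebuilt tree should put them in Endozoicomonas. Check any stragglers for chimeras, and ask your supervisor to hold off on the new lineage.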